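A control that is busy producing signal makes a real effect look small. I have met this twice in today's reading.

One case concerns testing whether a protein bursts red blood cells. Buffer alone can cause more lysis than buffer containing harmless protein, which probably shields the membranes. Subtracting the buffer well therefore removes damage that the test well never suffered.

The other concerns permanently marking neurons that respond to pain. Even a saline injection excites some, because mice notice the handling and puncture. Giving the marking drug about five hours later lets that activity subside while the pain response persists. Now to my own job.

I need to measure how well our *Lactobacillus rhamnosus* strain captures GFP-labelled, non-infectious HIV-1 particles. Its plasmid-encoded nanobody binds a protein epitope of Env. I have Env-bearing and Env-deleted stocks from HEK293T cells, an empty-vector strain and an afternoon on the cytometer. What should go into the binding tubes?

I am tempted to call something blank because one component is missing, although everything left could still raise the reading. The Env-deleted stock is my buffer well: if it has extra background, subtraction will make the nanobody look poor. The neuron case suggests finding conditions that remove the unwanted response and keep the wanted one, though it cannot tell me which.

That takes knowledge of this system. Env-deleted particles are stickier on these bacteria than Env-bearing ones, probably because their producer-cell glycoproteins bind lectins. Albumin won't rescue me here, but a competing sugar lowers the sticking severalfold without reducing capture.

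I will use PBS, 2% BSA and 9.7 mg/mL methyl-α-D-mannopyranoside (50 mM), with 3 × 10⁷ cells per tube for four hours at 4°C. Both p24-matched stocks go on both strains, with sugar-free duplicates the first time. My capture figure will be the Env-bearing signal on display cells minus that on empty-vector cells.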